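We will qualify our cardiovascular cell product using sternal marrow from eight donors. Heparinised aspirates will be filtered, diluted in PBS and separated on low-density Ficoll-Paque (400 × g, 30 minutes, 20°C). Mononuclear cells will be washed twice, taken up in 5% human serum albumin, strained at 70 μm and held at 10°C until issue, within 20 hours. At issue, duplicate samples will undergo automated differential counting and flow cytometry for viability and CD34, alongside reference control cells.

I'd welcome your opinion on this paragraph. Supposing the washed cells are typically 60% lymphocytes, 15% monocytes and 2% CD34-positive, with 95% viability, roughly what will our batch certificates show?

The certificates will describe the cells at issue, so the question is whether up to 20 hours at 10°C could move them away from the freshly washed values. That would take substantial cell death or the selective loss of a major population.

Neither is likely under these conditions. Cooling slows metabolism and limits monocyte adhesion, albumin protects the cells, and lymphocytes and CD34-positive progenitors tolerate a cool overnight hold well. Mature granulocytes deteriorate fastest, but the gradient removes most of them. As a rough illustration, losing a fifth of the monocytes would only take them from 15% to about 12%, while lymphocytes would rise to 62% and CD34-positive cells to 2.1%. Differences among your eight donors will probably be much larger than that. Because you sample at issue, any small drift will also be included in the certified figures.

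The paragraph therefore describes a sound process, tested at the right point. Total cell numbers will depend on aspirate volume and cellularity, but should be close to the post-wash counts.

Expect a typical certificate to show roughly 60% lymphocytes, 15% monocytes and 2% CD34-positive cells, with the balance mainly granulocytic and erythroid cells, and viability of about 90–95%.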